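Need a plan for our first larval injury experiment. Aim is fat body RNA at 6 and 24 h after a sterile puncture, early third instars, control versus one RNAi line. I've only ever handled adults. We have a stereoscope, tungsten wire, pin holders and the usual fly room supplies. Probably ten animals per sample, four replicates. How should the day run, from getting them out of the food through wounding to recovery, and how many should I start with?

Plan on about 250 larvae per genotype. I'd include unwounded controls at both times, because expression changes considerably through the third instar. That makes 32 samples and 320 dissected larvae, with the rest covering losses. Run one replicate per day, using 60 larvae per genotype in four groups of 15.

Collect eggs for 4 hours and rear them uncrowded at 25 °C. Larvae will be early third instars about 74 to 78 hours after laying, but check that the RNAi line keeps pace. Sharpen the tungsten beforehand by electrolysis in 1 M NaOH at a few volts, wearing eye protection.

- At 08:30, scoop the food into water or PBS, pick out larvae with a soft brush, and rinse them. If they are hard to find, float them briefly in 20% sucrose. Branched anterior spiracles identify third instars.
- At 09:00, dip the first group in 70% ethanol for a few seconds, rinse in sterile PBS, and place on chilled agar. Stagger groups by about 30 minutes to allow for dissection.
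- Move them into 50 µL of clean mineral oil on about eight layers of Parafilm. Larvae are pressurised, and oil helps keep in the gut and fat body, which often burst out if you puncture in PBS.
- Steady each larva under the oil with blunt forceps and just pierce the side of abdominal segment 7 or 8, near the rear, with an ethanol-cleaned needle.
- Keep them in the oil on ice for ten minutes, then discard any with protruding gut or fat. Handle controls identically, including oil and ice, without the puncture.
- Recover them at 25 °C on agar with soft yeast paste, inside a loosely closed box with wet towels, since larvae dry out easily. A dark spot within an hour or so confirms the wound.
- From 15:00, and from 09:00 the next day, dissect in cold PBS in wounding order. Remove the gonads and salivary glands, put ten fat bodies straight into lysis buffer or TRIzol, homogenise, and freeze at −80 °C.

Yield is uncertain even with oil, so do a practice run first with 20 wounded and 20 unwounded larvae, aiming for at least 80% overnight survival, and learn the dissection on the survivors. If tissue often protrudes, check that oil covers the puncture site. Deaths only among wounded larvae suggest a blunt needle or deep punctures, while deaths in both groups point to handling or recovery conditions.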